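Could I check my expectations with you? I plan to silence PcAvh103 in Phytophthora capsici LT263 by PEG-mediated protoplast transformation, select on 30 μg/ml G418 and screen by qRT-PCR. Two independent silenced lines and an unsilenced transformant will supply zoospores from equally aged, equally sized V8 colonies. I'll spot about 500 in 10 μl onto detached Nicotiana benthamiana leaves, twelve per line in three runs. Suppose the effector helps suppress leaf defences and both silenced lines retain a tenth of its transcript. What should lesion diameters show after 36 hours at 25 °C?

Lesion diameter at 36 hours reflects how quickly zoospores germinate and penetrate, how fast hyphae extend, and how strongly the leaf resists. Losing a defence suppressor acts through that resistance, but a line weakened by protoplasting, selection or off-target silencing could also give small lesions. If the effector contributed nothing, healthy silenced lines should match your unsilenced transformant.

For poor vigour to mislead you, both independent silenced lines would have to be appreciably impaired while the control, which went through the same procedure, was spared. That is possible but unlikely, particularly as an effector acting inside host cells is not expected to support ordinary growth. Counting zoospores removes differences in sporulation, and your equally aged, equally sized colonies already argue against a substantial growth defect. Recording their diameters and checking cyst germination would document this cheaply.

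Redundancy could work the other way, since other effectors might cover for this one and hide its loss. They would need to compensate almost completely, however. Given your premise that it contributes to suppression, a 90% knockdown is more likely to leave a partial defect.

I would therefore expect both silenced lines to infect but produce smaller mean lesions than the unsilenced transformant, which should give spreading, water-soaked lesions much like LT263. The size of the reduction cannot be predicted from transcript level, so don't expect it to be tenfold. A consistent reduction in both lines would support a contribution of PcAvh103 to virulence, although diameter alone would not identify defence suppression as the mechanism.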